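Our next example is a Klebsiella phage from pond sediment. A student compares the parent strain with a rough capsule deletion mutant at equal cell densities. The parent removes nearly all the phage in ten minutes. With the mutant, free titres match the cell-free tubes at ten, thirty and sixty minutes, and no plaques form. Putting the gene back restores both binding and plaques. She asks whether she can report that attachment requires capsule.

Look at the sixty-minute sample, which is still at background. That tells you how much work is left.

When would we hesitate over a rough mutant? We would hesitate if it kept binding phage and somebody credited a second receptor. Such cells, including wcaJ deletions, can hold on to very large polysaccharide and collect most of the phage over an hour, although other rough mutants collect hardly any. Then you would compare several mutants early and late, and inspect their polysaccharide on a gel. Laboratories disagree about how general that behaviour is, so check your own host with a late sample.

She already has one. Divide her free titre by the cell-free titre from the same time, subtract from one, and multiply by a hundred. You get about zero throughout. There is no leftover binding to explain, and extracting polysaccharide would not change her answer.

So we read this in the ordinary way. Deleting the gene abolishes measurable attachment, and restoring it brings attachment back. She should report capsule-dependent adsorption under these conditions.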